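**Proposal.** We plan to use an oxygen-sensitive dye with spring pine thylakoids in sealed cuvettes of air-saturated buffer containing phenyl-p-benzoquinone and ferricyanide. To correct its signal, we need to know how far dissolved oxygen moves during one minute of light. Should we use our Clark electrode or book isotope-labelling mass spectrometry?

**Review.** An electrode merges opposing flows into one reading, which causes error when that reading is credited to one flow alone. Pine thylakoids consume oxygen in the light despite these acceptors, enough to reverse spring traces. Comparisons of their photosystem II activity therefore need nitrogen purging before and just after sample addition.

Uptake will very likely occur here too. However, your dye experiences only the resulting concentration, and separating production from consumption cannot change that figure.

Use the Clark electrode with air-saturated buffer. Match the cuvettes' chlorophyll concentration, acceptors, temperature and illumination, seal without bubbles, and record the full minute. Use that trace for the correction, whether it rises or falls.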